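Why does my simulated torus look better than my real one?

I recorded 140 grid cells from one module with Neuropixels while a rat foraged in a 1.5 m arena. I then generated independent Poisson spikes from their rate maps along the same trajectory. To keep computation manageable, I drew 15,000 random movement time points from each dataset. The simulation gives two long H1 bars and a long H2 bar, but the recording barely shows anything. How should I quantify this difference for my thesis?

Accepted answer: Your random draw may have picked the winner. Recordings largely lose their torus under random sampling and reveal it in their most active vectors, while plain Poisson simulations do the opposite. High activity probably marks reliable peaks of shared oscillations in the rat, but chance excess spikes in the model. Raising simulated rates will not fix that. Make the following your main analysis.

1. Add an oscillating control. Before drawing spikes, multiply every cell's rate by the same rectified sum of cosines, scaled to average one. Use your spike spectra's peak frequencies, usually near 4 and 8 Hz. It should respond to selection like the recording.

2. From each of the three datasets, take 15,000 random movement vectors and the 15,000 with the highest mean activity.

3. Reduce every subset to six principal components, thin it by density to 1,200 points, and compute persistent homology through H2.

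4. For each barcode B, build a reference R. Keep the two longest H1 bars and the longest H2 bar, and shrink the others to their dimension's minimum length. To judge each dataset's own clarity, lengthen the reference's second H1 bar to match the first. To measure resemblance to the recording, use a reference built from the recording instead.

5. Calculate Γ = 1 − d(B/u(B), R/u(R)) separately for H1 and H2. Here d is bottleneck distance, and u is the largest difference in births or deaths between any two bars of that barcode. Both scores must be high. Roughly 0.6 is a guide for the unlengthened reference, but calibrate with your own shuffles.

6. Subtract the longest H2 bar's birth from the longest H1 bar's death. With high-activity selection, expect clearly positive values for the recording and control, and about zero for plain Poisson.

7. Repeat over about 20 simulations and draws. Report everything under both rules, including any reversal, and never declare a torus absent from its unfavorable rule alone.

The evidence is limited, and firmer on the reversal's direction than its size or cause, so measure the size in your data.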